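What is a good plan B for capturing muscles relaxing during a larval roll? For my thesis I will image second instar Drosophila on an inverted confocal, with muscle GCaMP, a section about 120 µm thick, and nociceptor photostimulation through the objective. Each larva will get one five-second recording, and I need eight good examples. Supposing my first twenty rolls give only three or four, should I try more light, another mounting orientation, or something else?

Best answer: People often blame fatigue from repeated stimulation, but one brief recording per animal rules that out.

Consider instead where the stimulus comes from relative to your window on the animal. A freely moving subject that takes its bearings from a stimulus will tend to adopt the same relation to it, however it starts out. If the window is on that side too, you keep getting the same slice of the behavior.

Your objective is both source and window. Remounting leaves that unchanged, as does turning up the light, so you could spend weeks adjusting a preparation that is behaving normally.

Drosophila larvae roll toward nociceptive input, and with your arrangement the near muscles are contracting into the C-bend roughly 80% of the time, probably because their side is stimulated more strongly. Three or four relaxing views from twenty is about the expected yield. The simplest plan B is to continue to around fifty rolls, or six for each example you need. Otherwise, move the light-gated channel to the downstream Goro command neurons, which have provided both views, though you should not count on equal numbers. Either way, select examples by whether the facing muscles are emerging from the bend, because clockwise versus counterclockwise won't tell you the phase.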